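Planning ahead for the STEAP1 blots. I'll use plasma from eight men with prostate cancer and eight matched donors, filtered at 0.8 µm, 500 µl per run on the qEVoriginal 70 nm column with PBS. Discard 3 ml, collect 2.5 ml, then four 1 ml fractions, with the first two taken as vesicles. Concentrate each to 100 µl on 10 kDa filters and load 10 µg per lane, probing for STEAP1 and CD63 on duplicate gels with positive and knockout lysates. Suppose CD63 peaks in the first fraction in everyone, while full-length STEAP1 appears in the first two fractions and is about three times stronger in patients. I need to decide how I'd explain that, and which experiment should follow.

Could the early signal just be soluble protein travelling with the vesicles? Some albumin and immunoglobulin will carry over, especially into the second fraction, but their bulk elutes later. More importantly, STEAP1 has six transmembrane helices, so the full-length protein needs a membrane and should not circulate freely. A soluble species would also strengthen in the later fractions, whereas this band comes out early, overlapping CD63. The positive and knockout lysates support its identity. Carryover therefore isn't a credible source of the band, and both groups go through the same separation.

Since I'm loading 10 µg per lane, the threefold difference means more STEAP1 per microgram of vesicle-fraction protein. That could reflect more STEAP1-bearing vesicles or more STEAP1 on each, which a blot cannot distinguish.

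I'd explain the result as vesicle-associated STEAP1 being enriched in these patients' plasma, plausibly through release from the tumour. Next I'll run nanoscale flow cytometry on the first two fractions from equal plasma volumes, measuring STEAP1-positive vesicles per millilitre and their individual brightness.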